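A hasty reader, seeing blood progenitor cells multiply faster with protein-loaded lipid disks than with buffer, would attribute the whole gain to the protein. But disks carrying nothing can also increase cell numbers, through an unidentified mechanism.

In certain enzyme assays, attachment of the small protein ubiquitin stops when its carrier is left out. That suggests transfer, yet a carrier unable to hold ubiquitin can support the reaction. Both controls confuse being present with performing a particular function.

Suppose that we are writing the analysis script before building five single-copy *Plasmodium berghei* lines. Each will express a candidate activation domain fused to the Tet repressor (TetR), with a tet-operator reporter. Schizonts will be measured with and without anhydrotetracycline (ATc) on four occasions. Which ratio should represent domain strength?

Dividing untreated by treated compares presence with absence, and so includes whatever the carrier does. Here the carrier is TetR, and ATc is the equivalent of buffer or omission. That ratio could make five inactive domains look effective.

Because TetR alone can drive the reporter in *P. berghei*, the script needs data from a single-copy TetR-only line, matched for locus, promoters, reporter and expression, plus wild type. Using untreated means, calculate (fusion − wild type) / (TetR-only − wild type). If the denominator approaches zero, report fusion minus TetR-only. Call a domain active only when it significantly exceeds TetR-only across the four experiments.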